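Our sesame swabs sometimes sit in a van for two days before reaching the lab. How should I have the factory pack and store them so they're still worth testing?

Have them shipped cold, at 2 to 8 °C. Two days chilled is generally workable, whereas a warm, damp swab allows microbes to degrade the protein and can give a false negative.

Ask the factory to use the swabs and wetting solution your sesame kit specifies, sample a consistent area such as 10 by 10 cm, and seal each swab in its own labelled tube. If the kit supplies a transport buffer, use the stated volume, often 1 to 2 mL. Avoid microbiology sponges and transport media, which can interfere with the assay.

The tubes should be refrigerated immediately, then bagged and packed upright in an insulated box with enough frozen gel packs for 72 hours. Include a temperature logger and an unused, moistened swab as a blank, and keep ingredient samples separate. Dispatch early in the week and test on arrival. For longer delays, freeze at -20 °C if the kit allows.

Check the arrangement once by spiking swabs with sesame extract at a few times the detection limit, testing three immediately and sending three on the journey. If the travelled swabs lose more than about 30%, ship on dry ice or use sesame lateral flow tests at the factory. When a box arrives warm, positives still count, but negatives need resampling.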